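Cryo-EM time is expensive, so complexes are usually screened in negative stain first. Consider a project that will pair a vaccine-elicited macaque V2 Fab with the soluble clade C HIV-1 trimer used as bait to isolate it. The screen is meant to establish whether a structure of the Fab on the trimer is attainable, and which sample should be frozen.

A screen against one Env can wrongly end such a project. Even the bait trimer may give only Fab-bound protomers, while the same Fab binds a different trimer intact. Before attributing that result to trimer destruction, screen CH505.N156Q SOSIP stabilized by a chimeric gp41, E64K and A316W, particularly if the antibody neutralizes better without the N156 glycan.

This construct can be purified on PGT145 followed by size exclusion. Check binding first with any N156 mutant, because some are recognized poorly and contain more non-native particles. Establish by EM that the starting trimers are whole.

Combine 10 µg of trimer and 36 µg of Fab in 100 µL, and leave overnight at 22°C. After dilution, fix with 0.08% glutaraldehyde for 5 minutes, quench with Tris, concentrate and stain. Treat a Fab-free sample identically to measure background protomers.

The preparation supports low-resolution maps, and a pilot cryo grid will show whether it can go further. Freeze the pairing whose class averages show Fab on assembled trimers.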